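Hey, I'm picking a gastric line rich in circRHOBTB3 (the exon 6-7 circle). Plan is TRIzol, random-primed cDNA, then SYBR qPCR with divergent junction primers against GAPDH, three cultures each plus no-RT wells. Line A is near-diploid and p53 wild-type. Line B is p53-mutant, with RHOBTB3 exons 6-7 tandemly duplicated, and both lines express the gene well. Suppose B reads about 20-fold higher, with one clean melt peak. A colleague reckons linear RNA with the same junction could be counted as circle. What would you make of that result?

Let's draw what the primers see, which is the end of exon 7 joined to the start of exon 6. In a normal gene, that junction is good evidence of back-splicing. Now we draw line B's duplicated allele, reading 5, 6, 7, 6, 7, 8. Ordinary splicing puts the very same junction into a linear mRNA, and random priming copies it along with any circle.

Could there be enough to explain 20-fold? Circles are often a small fraction of a gene's output, whereas potentially every transcript from the duplicated allele carries this junction. If, as a rough illustration, A's circle were 2% of its RHOBTB3 RNA and 40% of B's transcripts carried the duplication, we would get 20-fold at equal expression with no circle in B at all. Nonsense-mediated decay might reduce that contribution, but we cannot count on it. The amplicons are identical, so we would still see one melt peak, and the no-RT wells would stay clean because the source is RNA.

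So your colleague is right, and we should treat B's excess as most likely largely linear transcript. B could make circle too, but this result cannot rank the lines. We would compare RNase R-treated and mock-treated RNA from both, using equal starting input, confirming that linear RHOBTB3 disappears, and avoiding normalisation to digested GAPDH. True circle should largely survive, while the duplicated mRNA should be lost and should instead enrich in a poly(A) fraction. A junction-probe northern would settle any ambiguity. We then choose on the resistant signal, with A the easier line to interpret if it has enough.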